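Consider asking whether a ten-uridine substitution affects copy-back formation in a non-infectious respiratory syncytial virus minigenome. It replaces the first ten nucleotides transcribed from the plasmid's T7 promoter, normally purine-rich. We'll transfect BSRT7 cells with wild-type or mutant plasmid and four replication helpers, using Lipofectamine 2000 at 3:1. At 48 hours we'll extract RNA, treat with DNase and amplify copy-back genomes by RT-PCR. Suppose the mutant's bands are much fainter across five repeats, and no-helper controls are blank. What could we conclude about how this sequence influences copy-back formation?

The substitution sits exactly where T7 RNA polymerase begins transcription. This enzyme strongly prefers to start with G and works best with a purine-rich opening sequence. Over the first eight to ten nucleotides its hold on the transcript is weak, and a run of uridines encourages slippage and abortive release. We should therefore expect the mutant plasmid to make much less full-length minigenome RNA before the viral polymerase is involved at all.

That is enough to explain our result. Less starting template gives fewer copy-backs even if the chance of forming one per round of copying is unchanged. Unequal transfection is a much weaker candidate, since ten bases will hardly affect uptake and five repeats should even out variation between wells. The transcription defect, however, would recur every time, in the direction we observed. Our blank no-helper controls show that the bands depend on the viral replication machinery, but say nothing about how much template it received.

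We therefore cannot conclude that this sequence influences copy-back formation. We should first measure full-length minigenome RNA from both plasmids in DNase-treated, no-helper samples. To remove the imbalance, we can give both constructs the same efficient T7 start followed by a self-cleaving hammerhead ribozyme, and confirm that they yield similar amounts of cleaved RNA. We can then compare copy-backs relative to replicated minigenome, which separates a change in their formation from a general fall in replication.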